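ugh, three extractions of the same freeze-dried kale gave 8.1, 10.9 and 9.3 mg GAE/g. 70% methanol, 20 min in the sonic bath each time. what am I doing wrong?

Probably uneven powder or uneven sonication. First, re-assay all three extracts together in triplicate. If they now agree, or the triplicates scatter, check pipetting, haze and Folin timing. Otherwise, try these in order:

1. Grind the kale until it all passes a 0.5 mm sieve, mix, and weigh at least 200 mg, since stem and leaf differ. Let the container reach room temperature before opening.
2. Vortex until fully wetted, rotate tube positions and keep the water cool, because baths have dead spots.
3. Extract twice with 5 mL per 200 mg, spin, pool and make up to 10 mL to even out recovery and evaporation.

Aim for a CV near 5%, against your current 15%. If it stays high, swap the bath for an hour on a shaker.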